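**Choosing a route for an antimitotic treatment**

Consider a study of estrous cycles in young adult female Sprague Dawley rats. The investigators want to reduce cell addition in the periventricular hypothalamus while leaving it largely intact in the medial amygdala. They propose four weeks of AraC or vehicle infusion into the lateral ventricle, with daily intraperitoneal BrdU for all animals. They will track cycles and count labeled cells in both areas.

Ventricular AraC lowers periventricular counts while leaving those in the medial amygdala about unchanged. That pattern defeats an experiment meant to remove new amygdala cells, but here sparing them is the goal. The planned counts will document it, including any modest amygdala effect, when each area's knockdown is calculated as 1 − (mean AraC count ÷ mean vehicle count). Because several periventricular nuclei are affected together, a change in cycling cannot be assigned to just one. The investigators should keep the ventricular route and proceed.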